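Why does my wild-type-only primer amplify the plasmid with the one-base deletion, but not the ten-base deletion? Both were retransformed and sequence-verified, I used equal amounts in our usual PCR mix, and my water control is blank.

Most likely, the one-base deletion leaves a good enough binding site. The primer can loop out a base or tolerate a mismatched end, especially in a run of identical bases, and even plain Taq can extend it at the usual 1.5 mM MgCl₂. Losing ten bases removes too much pairing.

Check your usual mix first. If it contains a proofreading enzyme, as high-fidelity mixes and many Taq blends do, it can trim the mismatched 3′ end and extend anyway. Switch to plain hot-start Taq. Too much template also hides discrimination, since 1 ng of plasmid is around a hundred million copies. Try 1 to 10 pg and 25 cycles.

With those changes, run wild type and both deletions across an annealing gradient, from your current temperature to about 8°C higher. Labs differ on whether heat alone is enough, so also test lower magnesium, which discourages mismatched priming. Use magnesium-free buffer with 200 µM dNTPs and 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂, as the window is narrow. Choose conditions where only wild type gives a band in three repeats.

If there aren't any, align the primer against the one-base mutant. You want the last two or three bases to mismatch, so move the primer if the deletion lies further back, or try the opposite strand. A deliberate mismatch at the third base from the 3′ end often helps too.

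A deletion within a long single-base run may never discriminate cleanly. In that case, amplify across it and sequence, or digest the product if the deletion changes a restriction site.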